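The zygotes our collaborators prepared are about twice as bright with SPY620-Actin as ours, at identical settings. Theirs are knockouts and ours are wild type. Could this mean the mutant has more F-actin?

It could, but a preparation difference is the better bet, because genotype and laboratory change together in your comparison. Live probe brightness depends on how much probe gets in and stays in, and that can easily vary twofold. I would consider these explanations in order.

1. The loading differed. Ask whether either lab removes the zona with acid Tyrode's, which can make mouse zygotes label much more brightly, though how much for this probe is uncertain. Probe lot, stock age, concentration, incubation time and time since washout all matter, as does verapamil, which reduces efflux. Oil and medium protein can also lower the free probe concentration. Compare exactly what each lab does, including drop volumes.
2. The embryos differed in other ways. Strain, time since fertilization and freezing can affect actin or labeling. Match these, ideally using controls from the knockout colony.
3. The mounting differed. Distance from the glass and dish thickness change the signal even at identical settings, so use one dish and compare equatorial planes.
4. The knockout has a real effect. This could be more F-actin, but it could also be altered probe uptake or efflux.

The quickest test is to have one person prepare both genotypes with the same zona treatment, stain them from the same master mix and image them in neighboring drops in one session. Set the exposure on the brighter group, rechecking it if you start removing the zona. If the gap disappears, it came from preparation. If moving embryos is difficult, ask your collaborators to run wild types alongside their knockouts.

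If the gap persists, fix both genotypes in 4% paraformaldehyde for 20 to 30 minutes, permeabilize, and stain together with fluorescent phalloidin, which bypasses uptake and efflux. Use embryos that have never seen SPY620-Actin, because this jasplakinolide-derived probe competes for the phalloidin site and can itself stabilize filaments.

Aim for 15 to 20 zygotes per genotype in each of three independent collections, and treat females or collections as your replicates. Measure cortex and cytoplasm separately, blind to genotype, with background subtracted and no saturated pixels. A matching increase with phalloidin would be good evidence for more F-actin, while equal staining would point to how the mutant handles the live probe.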